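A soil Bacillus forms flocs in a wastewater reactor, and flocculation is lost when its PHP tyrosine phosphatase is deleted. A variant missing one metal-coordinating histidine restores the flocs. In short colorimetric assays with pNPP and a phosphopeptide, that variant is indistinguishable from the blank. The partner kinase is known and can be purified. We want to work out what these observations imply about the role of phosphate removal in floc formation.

Begin with what each assay measures. At substrate concentrations well below saturation, the phosphorylated fraction left after time t is approximately F = exp(−kEt), where E is enzyme concentration and k is catalytic efficiency for that substrate.

A blank reading shows only that kEt was small for the artificial substrate. The kinase has its own k, which protein contacts might preserve. Moreover, once kEt exceeds about three, removal is nearly complete, so slow and fast enzymes look alike. Hence the variant could fail both color tests and still restore flocs through catalysis. This shows a possibility whose frequency is unknown.

Excluding it requires F near one on the kinase when Et is large. Therefore, incubate equal masses of phosphatase and phosphorylated kinase for two hours, under conditions where wild type works. Immunoblot for phosphotyrosine, P, and total kinase, K. Then F = (P/K)/(P₀/K₀), where zero denotes no enzyme.

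Include an alanine substitution of motif III's catalytic arginine, the preferred candidate. Given F near one and normal folding and abundance, absent flocs point to required catalysis, whereas restored flocs with hyperphosphorylated kinase favor a noncatalytic function.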